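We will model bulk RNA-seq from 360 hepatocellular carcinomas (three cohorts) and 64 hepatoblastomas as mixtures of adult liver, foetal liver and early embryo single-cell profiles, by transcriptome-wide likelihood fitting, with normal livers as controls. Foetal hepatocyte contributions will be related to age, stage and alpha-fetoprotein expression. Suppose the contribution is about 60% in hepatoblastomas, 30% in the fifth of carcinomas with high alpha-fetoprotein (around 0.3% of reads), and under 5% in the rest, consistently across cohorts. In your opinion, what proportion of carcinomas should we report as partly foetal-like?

Let's ask first whether alpha-fetoprotein alone could buy that foetal contribution. A count likelihood does reward explaining a transcript that adult liver lacks, but adding foetal profile also predicts many other foetal transcripts, and we pay for their absence. If those make up roughly a tenth of the foetal profile, alpha-fetoprotein at 0.3% of reads supports a weight near 0.003/0.1, or 3%. To reach 30%, the profiles would have to be almost identical otherwise, which is implausible. Refitting without the gene is an easy confirmation.

Then we consider what handling adds. Dissociation induces stress genes, lysed erythroid cells add globin to foetal droplets, and single-cell capture weights transcripts differently from bulk libraries. These can distort the percentages, but the references are the same for every tumour. They would hardly produce 30% specifically in one subgroup across three cohorts while leaving the other carcinomas below 5%. The hepatoblastomas, at 60%, also behave as we would expect.

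Provided the normal livers fit as adult, we should report about 20% of carcinomas, roughly 72 of 360, as partly foetal-like. Their 30% contribution measures transcriptional resemblance, and we shouldn't present it as a fraction of cells or proof of foetal origin.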